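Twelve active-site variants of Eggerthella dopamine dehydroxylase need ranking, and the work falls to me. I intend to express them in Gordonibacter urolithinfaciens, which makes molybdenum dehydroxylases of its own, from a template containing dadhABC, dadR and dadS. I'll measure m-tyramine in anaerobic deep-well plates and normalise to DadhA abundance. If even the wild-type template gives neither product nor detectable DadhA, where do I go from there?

I'm supplying the core of a machine and counting on its new surroundings to provide everything else. A host that runs similar machinery makes that feel safe. But support proteins can be particular about their clients, and their annotations may give no hint that they're support proteins at all.

With no DadhA, my instinct would be to suspect degradation or a weak promoter. In this system, though, absent protein points to regulation or to dadhD, the helicase-domain gene. I'd already have the activator dadR, and I wouldn't have dadhD. How it acts is unsettled, and I couldn't have deduced its importance. Without knowing this, I might write off the enzyme as too unstable for a variant screen.

Restoring dadhD alone wouldn't be enough. Activity also depends on the hypothetical gene dadhE, the chaperone gene dadhF and the ferredoxin genes dadhG and dadhH, probably for maturation and electron transfer. The catechin cluster's counterparts offer no shortcut.

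My template should therefore span everything co-induced at the locus, which means building dadhA–I with dadR and dadS. The predicted anchor dadhC is individually dispensable, but I gain little by trimming it. I'll establish by LC–MS/MS that the wild-type cluster makes m-tyramine, and then introduce each of the twelve substitutions into that construct.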